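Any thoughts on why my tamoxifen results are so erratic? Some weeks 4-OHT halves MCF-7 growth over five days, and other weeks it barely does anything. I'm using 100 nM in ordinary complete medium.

My best bet is variable estrogen in your medium. Serum estrogens compete with 4-OHT and set how much estrogen-driven growth there is to block, while phenol red adds weak estrogenic activity.

Move the cells into phenol red-free medium with 5% charcoal-stripped serum from one lot for three days. Then add 0.1 nM estradiol with 1 nM to 1 µM 4-OHT, refreshing every two days. Include vehicle and estradiol-only wells.

Next I'd suspect the stock, since 4-OHT is light sensitive and isomerizes in solution. Compare it with a fresh preparation, and keep single-use aliquots dark at −20°C. Also seed consistently, so controls stay below about 80% confluence, because a plateau hides inhibition.

If estradiol alone doesn't stimulate growth, thaw an earlier passage and test for mycoplasma.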